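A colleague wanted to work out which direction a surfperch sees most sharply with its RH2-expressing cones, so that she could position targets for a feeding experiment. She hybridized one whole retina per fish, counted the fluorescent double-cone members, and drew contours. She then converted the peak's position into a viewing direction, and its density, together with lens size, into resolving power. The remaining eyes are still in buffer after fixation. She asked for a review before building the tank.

A cell enters these counts only if it stays attached through hybridization and then takes up label. The treatment appears to dislodge photoreceptors unevenly, even where the remaining ones look excellent. Her peak could therefore mark the best-preserved patch, which would put the targets in the wrong direction. Resolving power scales with the square root of density, so it could also be too low.

I recommend keeping her slides to identify the cells and rebuilding the map from the spare eyes. She should first confirm against brightfield, across the retina, how many members of each intact double cone express RH2. She should then mount the unhybridized retinas photoreceptor side up, preserving orientation, and count pairs at about 200 systematic random sites, adding sites near the peak. With one positive member per pair, the required density is pairs divided by frame area. With two, it is twice that. Direction and resolving power should be recalculated from the smoothed map.

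This bias has not been widely characterized, so she should divide her original densities by the new ones, region by region, to see how much it mattered.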